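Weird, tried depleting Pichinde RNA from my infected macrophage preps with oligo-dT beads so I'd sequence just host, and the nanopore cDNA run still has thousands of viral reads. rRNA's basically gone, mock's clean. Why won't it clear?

Most likely the oligo-dT itself is picking it up. Pichinde RNAs aren't polyadenylated, but oligo-dT priming still captures them readily, possibly at internal sites, so your cDNA step can copy whatever survives the beads. The beads may bind them too, though that's less certain. Thousands of reads may still be a tiny fraction of the run, so check that percentage, then the alignments.

1. Reads piling up at A-rich sites suggest internal oligo-dT binding and priming. A second bead round with thorough washing may help, but don't expect it to clear them.
2. Reads from both strands without such pileups could also reflect nonspecific or duplex carryover. Heat the RNA to 65°C for two minutes, chill it, and use less input.

With rRNA gone, the beads are working. I'd map to a combined host and Pichinde reference and drop the viral reads, which is enough if they're only a few percent. If they're costing real depth, try probe-directed RNase H depletion against both strands.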